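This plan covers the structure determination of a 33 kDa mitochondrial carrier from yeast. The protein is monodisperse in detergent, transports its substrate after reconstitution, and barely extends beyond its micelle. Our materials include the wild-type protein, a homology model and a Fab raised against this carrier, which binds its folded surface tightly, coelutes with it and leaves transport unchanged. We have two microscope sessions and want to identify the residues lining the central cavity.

We will image the wild-type carrier with its existing Fab.

Construct engineering becomes necessary when a small membrane protein offers nothing to align on and has no binder. A BRIL fusion may then bend at its junctions, which makes it worth transplanting a nanobody-binding loop from a structural relative and enlarging that nanobody with NabFab. Our carrier already has a Fab that grips its folded surface. It supplies about 50 kDa outside the micelle with no fusion junction, so a graft would add work and replace native residues needlessly.

We will mix the carrier with a modest excess of Fab, isolate the complex by size exclusion and freeze the peak fractions. The first session will establish ice quality, particle orientations and an initial map. The second will provide the full dataset.

Processing will follow the usual course of classification, ab initio reconstruction and non-uniform refinement, followed by local refinement of the carrier and the Fab's variable domains. We will assign cavity residues wherever the carrier's own side-chain density supports them.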